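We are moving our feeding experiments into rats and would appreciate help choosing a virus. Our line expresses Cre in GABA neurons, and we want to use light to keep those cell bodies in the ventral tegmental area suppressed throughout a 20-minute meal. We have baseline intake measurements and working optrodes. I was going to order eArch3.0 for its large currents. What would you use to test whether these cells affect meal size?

Pilot eNpHR3.0, starting with continuous 561 nm light at about 10 mW. In these neurons in awake mice, it can remain effective for half an hour, whereas eArch3.0 inhibition can fade within a minute. Large currents and brief responses do not establish persistence. Evidence is thin, labs report mixed results, and rats need their own validation. Record through all 20 minutes and calculate 100 × light-on firing / light-off firing during comparable feeding. Use bins of seconds for the first minute, then minutes. Proceed if late suppression is about as deep as early suppression.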